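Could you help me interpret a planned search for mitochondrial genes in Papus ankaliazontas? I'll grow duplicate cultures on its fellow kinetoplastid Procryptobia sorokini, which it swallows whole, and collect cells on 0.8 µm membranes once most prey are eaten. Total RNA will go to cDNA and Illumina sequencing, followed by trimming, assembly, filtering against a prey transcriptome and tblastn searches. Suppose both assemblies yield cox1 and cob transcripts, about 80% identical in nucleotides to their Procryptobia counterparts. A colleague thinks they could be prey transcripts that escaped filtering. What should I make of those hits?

Prey RNA will almost certainly be in your libraries, since swallowed cells are collected with the predator, and a filter can miss transcripts. The question is whether it could produce these particular sequences.

An escaped prey transcript would still have the prey's sequence, matching Procryptobia at roughly 99–100%. Yours differ at about one position in five, far beyond sequencing error or variation within a prey culture. Kinetoplastid RNA editing can make transcripts of one gene look different, but it does so by inserting and deleting uridines, so your existing alignments would show T-only gaps instead of ordinary substitutions. You also have the prey's own cox1 and cob for comparison, so the hits aren't simply genes missing from the reference. Around 80% identity is reasonable for conserved mitochondrial genes from different kinetoplastids, and recovery from both cultures argues against a chance misassembly.

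Prey carry-over therefore doesn't explain the hits. Treat them as Papus cox1 and cob transcripts, evidence that it retains and expresses these mitochondrial respiratory genes.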